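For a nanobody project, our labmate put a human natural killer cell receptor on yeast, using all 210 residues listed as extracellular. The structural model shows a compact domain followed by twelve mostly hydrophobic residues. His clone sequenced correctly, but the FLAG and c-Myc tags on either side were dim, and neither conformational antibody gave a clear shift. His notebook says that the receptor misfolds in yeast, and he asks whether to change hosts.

Test a construct without those twelve residues before changing hosts, provided they hold no structural cysteine or needed epitope. A hydrophobic tail outside the fold, like a leftover native signal peptide, can depress both tags and nearly erase conformational binding, so his verdict is premature. Induce both versions three times, and divide each stain's geometric mean by the trimmed version's. Ratios well below one implicate the tail. The precedent is only one protein, which makes this check necessary. If tags recover but binding stays poor, the fold may also be unstable.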